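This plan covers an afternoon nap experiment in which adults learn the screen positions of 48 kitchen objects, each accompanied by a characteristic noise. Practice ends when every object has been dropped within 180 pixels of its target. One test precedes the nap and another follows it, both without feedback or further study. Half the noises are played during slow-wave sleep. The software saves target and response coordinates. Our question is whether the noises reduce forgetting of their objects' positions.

Outcomes and rationale. We will measure stabilization against each participant's own pre-nap response. A 180-pixel criterion leaves personal offsets uncorrected, and a noise carrying no location information presumably reactivates the position as remembered. Distance from the target can conceal this. An object that starts 120 pixels off and moves 50 pixels at right angles to that offset ends up 130 pixels off, apparently losing only 10. Neither subtracting nor covarying baseline error restores the missing direction.

For target (xs, ys), pre-nap response (x1, y1) and post-nap response (x2, y2), we define:

Primary outcome: drift = sqrt((x2 − x1)² + (y2 − y1)²)

Secondary outcome: error = sqrt((x2 − xs)² + (y2 − ys)²)

The analysis will run in this order.

1. Objects whose pre-nap error exceeds the participant's mean by more than two standard deviations will be removed as probable guesses. The remaining cued and uncued objects will be matched on pre-nap error.

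2. With conditions pooled, we will verify that most participants have lower mean drift than mean error. If they do not, the offsets may be mostly response noise, and error will become primary. This decision will precede any comparison of conditions.

3. We will subtract each participant's mean cued drift from their mean uncued drift and test these differences against zero. A positive difference indicates stabilization. Error will be analyzed likewise.

4. To assess wild guessing, we will fit a mixture of a two-dimensional Gaussian centered on the reference point and a uniform density of 1/screen area, pooling participants if trials are sparse. Responses more probably from the Gaussian will count as remembered. We will compare these rates between conditions using both the pre-nap response and the target as reference points.

Both outcomes will be reported, since a preserved memory may be inaccurate. Evidence that drift detects cueing more readily is limited, so any such claim will require a direct comparison of the two effects.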